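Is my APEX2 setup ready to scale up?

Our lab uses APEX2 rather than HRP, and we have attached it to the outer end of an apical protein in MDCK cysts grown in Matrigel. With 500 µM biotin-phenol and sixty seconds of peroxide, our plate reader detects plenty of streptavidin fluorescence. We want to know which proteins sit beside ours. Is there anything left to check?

Most people would first omit enzyme or substrate, but both controls can be blank while the strongest label lands on matrix micrometres from the bait. That labelling needs both ingredients too, and a plate reader cannot locate it.

Take confocal sections through cysts stained for bait and biotin. Try 50, 20 and 10 µM substrate, or a 15-second reaction, and accept a condition only when the stains match. Recalibrate whenever the culture format or compartment changes. The risk for APEX2 is inferred from chemistry it shares with HRP, so your images are the test.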